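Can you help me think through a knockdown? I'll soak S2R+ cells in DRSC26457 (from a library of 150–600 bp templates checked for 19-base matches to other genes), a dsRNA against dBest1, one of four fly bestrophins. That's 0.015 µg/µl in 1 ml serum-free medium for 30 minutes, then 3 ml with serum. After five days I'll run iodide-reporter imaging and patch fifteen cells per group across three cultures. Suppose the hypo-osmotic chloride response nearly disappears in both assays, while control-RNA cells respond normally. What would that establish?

Start with the RNA. You are giving 15 µg, an ordinary dose for cells that take up long dsRNA readily without serum. Adding medium dilutes what remains outside, but the internalised material is already on its way to being diced into siRNAs. Those could reach other transcripts, most obviously the other three bestrophins. However, efficient cleavage needs a closely matched stretch of nucleotides, which protein homology doesn't imply and the 19-base check is designed to find. Provided this amplicon's entry lists no matches, an off-target effect strong enough to nearly abolish the response is unlikely.

Once the message is cut, existing protein is left behind until turnover and division remove it. Five days is a reasonable allowance, and leftover protein or cells that missed the RNA would preserve the response, so neither could explain its loss.

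Next, follow the signal. In imaging, iodide must cross the membrane and quench the reporter, so a change in other transporters or in cell pH could mislead you. Patch clamp measures charge movement at a controlled voltage with defined solutions and shares little of that vulnerability. Imaging, in turn, covers the many cells you never patch. Both could fail if the cells were sick or didn't swell, but damage severe enough to erase the response should be evident in their appearance and seals, and you can watch them swell as you record.

The result would therefore be strong evidence that dBest1 is required for most of the swelling-activated chloride conductance in S2R+ cells, and that the other bestrophins don't substitute for it under these conditions. A second, non-overlapping dsRNA or an RNAi-resistant rescue would secure the attribution, and I would expect it to agree. Showing that dBest1 forms the pore, as opposed to being an essential partner or regulator, would take a further step, such as a mutation that changes the current's selectivity.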